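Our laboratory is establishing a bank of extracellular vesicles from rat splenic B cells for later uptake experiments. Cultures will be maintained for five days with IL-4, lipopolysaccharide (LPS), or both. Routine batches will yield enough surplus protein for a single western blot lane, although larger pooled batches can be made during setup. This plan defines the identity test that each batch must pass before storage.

The release marker will be chosen separately from any evidence of cell-surface expression, and only after testing every treatment. In mouse splenic B cells at seven days, the detectable vesicle tetraspanins vary by stimulus: IL-4 alone reliably gives only CD9, LPS adds strong CD81, and both together add strong CD63. A marker validated solely on LPS batches could therefore reject sound IL-4 batches.

CD9 is our leading candidate, but the mouse evidence is sparse and may not extend to rats or five-day cultures.

1. Pooled vesicles from each treatment will be blotted for all three proteins at 10 µg per lane, using non-reducing conditions and rat-reactive antibodies.
2. Controls will comprise known positives, cell lysate and identically processed cell-free medium.
3. We will adopt a marker that repeatedly exceeds the medium background in every treatment. If none does, markers will be assigned per treatment.
4. Routine batches must show that marker and lack detectable calnexin, with calnexin confirmed in lysate. Absence of the other tetraspanins will not count as failure.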